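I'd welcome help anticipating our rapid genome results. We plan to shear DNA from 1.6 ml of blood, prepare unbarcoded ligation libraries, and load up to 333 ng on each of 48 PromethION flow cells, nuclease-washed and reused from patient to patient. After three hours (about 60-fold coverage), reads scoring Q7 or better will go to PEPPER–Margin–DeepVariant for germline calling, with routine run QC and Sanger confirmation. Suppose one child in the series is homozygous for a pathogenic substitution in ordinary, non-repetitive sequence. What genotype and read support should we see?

The reused flow cells are what I would examine first, because without barcodes any surviving library from the previous patient will be counted as this child's. That patient will almost certainly carry the reference allele, so could carryover make a homozygote look heterozygous? It would need to supply roughly a fifth of the reads, or about 12 of 60, before that became a serious prospect. A nuclease wash digests the old library and flushes it away, typically leaving something of the order of 0.1%, and the remainder then competes with a fresh load. Even a pessimistic 1% contributes only about 0.6 reads at this position. One entirely missed wash among 48 cells would contribute no more than about 2% at similar yields. It would take a widespread washing failure to change the genotype.

I also consider the permissive Q7 threshold, which corresponds to about 20% error. That is only the floor, though, and most reads will be considerably better. In non-repetitive sequence, I'd expect roughly a few percent of reads to show a wrong base or a deletion at the site, with only some of those matching the reference. The caller is built for this noise, and it is far below the roughly 50% reference support of a heterozygote.

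I expect a confident homozygous alternate call, 1/1. Local depth should be around 60, with roughly 45–75 being unremarkable, and about 90–100% of reads should carry the substitution, on both strands. At a depth of 60, that means roughly 55–60 variant reads and a few reference or other reads at most, mainly from basecalling error. Sanger sequencing should show a single peak for the variant base.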